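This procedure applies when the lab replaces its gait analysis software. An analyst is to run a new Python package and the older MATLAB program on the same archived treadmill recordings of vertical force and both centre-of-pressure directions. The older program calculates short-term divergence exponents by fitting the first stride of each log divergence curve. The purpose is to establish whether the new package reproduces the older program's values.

Most analysts would start by copying the old settings, including the one-stride window, and comparing the outputs. That is the correct approach here.

The window needs more thought when slopes are to be interpreted as stability. In healthy treadmill walking, vertical force ends its rapid rise before one stride, whereas both centre-of-pressure signals go on rising beyond it, so the fit covers different parts of their curves. This job asks only whether two implementations of one calculation agree. Wherever the bend falls, they should return the same number, and changing the window would create a mismatch unrelated to any coding error.

1. Set a numerical tolerance beforehand, so that the results cannot influence what counts as agreement.

2. Give both programs identical files and stride boundaries. Include all three signals and several walkers, since a bug may appear with only some inputs.

3. Match the filtering, resampling, embedding dimension, delays and rule for excluding neighbours close in time. Each of these can change the curve before any line is fitted.

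4. Match the logarithm base and the time unit, because either will rescale the slope.

5. Fit from zero to one stride in both programs, using exactly the same samples. MATLAB counts from one and Python from zero, and Python slices omit their final index, so check both endpoints.

6. Compare the exponents trial by trial using their differences. A high correlation could conceal a constant offset or a scale error.

7. Where values disagree, compare the divergence curves point by point. Matching curves locate the fault in the fitting code, while differing curves locate it earlier.

8. Save the settings and version numbers, so that the check can be repeated after updates.

Keep the one-stride window throughout, and accept the new package when every exponent agrees within the tolerance.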